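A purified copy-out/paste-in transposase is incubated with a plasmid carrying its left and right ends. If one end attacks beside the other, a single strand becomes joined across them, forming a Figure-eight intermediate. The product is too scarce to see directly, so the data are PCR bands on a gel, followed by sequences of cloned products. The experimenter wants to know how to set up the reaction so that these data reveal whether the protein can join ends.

Linearize the donor before adding transposase, and run supercoiled donor only as a comparison.

The reason follows from how a band arises. Roughly, signal = donor molecules × fraction joined × amplification per junction. The fraction joined depends on both the protein and the DNA's topology. Supercoiling can push it below detection, so a blank lane need not mean dead protein. Cutting afterward affects only amplification and cannot supply missing junctions. Integration is a separate reaction and may favor supercoiling, so its optimum is no guide.

1. Cut the donor once in the backbone, preserving both ends and their flanks.
2. Set up equal amounts of linear and supercoiled donor. Make this comparison before varying metals or temperature.
3. Because PCR can generate artifacts, include a linear one-ended donor and a reaction with inactive transposase or no protein.
4. Begin with submicromolar protein to limit aggregation, and choose the incubation from a time course.
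5. Stop the reactions, then linearize the supercoiled sample so that both templates amplify comparably.
6. Amplify with primers facing outward through the ends. Product length = left primer-to-end distance + right primer-to-end distance + spacer. The spacer depends on the enzyme, but allow roughly 6–8 base pairs.
7. Clone the band and screen a few dozen colonies, since true junctions may be a minority. Match each spacer to the donor flanks. The end whose flank supplied it was attacked, and either end may attack.
8. If no junction appears, test the protein by integrating precleaved end oligonucleotides into supercoiled target. Include the full subterminal binding site, using at least about 25 base pairs.

The preference for linear donor rests on endpoint PCR with one enzyme and one construct. Its size and mechanism are unknown, and it may not apply in cells. To distinguish relaxation from free DNA ends, compare linear, relaxed circular and supercoiled donors by quantitative PCR.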